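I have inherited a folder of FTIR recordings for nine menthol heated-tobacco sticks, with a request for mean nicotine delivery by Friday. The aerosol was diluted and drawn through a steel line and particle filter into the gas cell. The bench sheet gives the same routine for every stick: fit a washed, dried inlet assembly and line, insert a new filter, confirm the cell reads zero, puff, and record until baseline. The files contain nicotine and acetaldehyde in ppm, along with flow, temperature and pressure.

A rushed answer would overstate delivery if I treated the peak concentration as lasting throughout puffing, so I need the area under each trace.

Do all nine belong in the average? With heated tobacco, I would worry if the sticks had shared an uncleaned line and filter. The growing deposit can soak up nicotine, making it read progressively lower and trail the volatile gases, even on a rig that behaves well with cigarettes. I would then keep only the earliest sticks.

Here, though, the inlet, line and filter were changed every time, and the cell was back at zero. The ninth stick met as clean a path as the first. There was no deposit to inherit, so I can do the normal calculation on the whole set.

1. I will read the logs for leaks, missed puffs and unsteady flow, and reject a recording only for a documented failure.
2. I will subtract the background recorded before each stick.
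3. I will convert ppm to mg/m³ by multiplying by 162.2/Vm, where Vm is the molar volume in litres per mole at my chosen temperature and pressure.
4. I will express the total diluted flow Q in m³/s at those same conditions.
5. I will compute Y = Q × ∫(C − background) dt, with time in seconds and the tail included, to get milligrams. If much of the tail lies below the quantification limit, I will say so.
6. I will average all nine yields and give their standard deviation, the dilution and the puffing conditions.

Even a new filter can catch nicotine carried in droplets, so I will label the figure as an online FTIR yield and compare it with pad results if any exist. That caveat applies equally to every recording and gives me no reason to favour the early ones. Friday's number will be the plain mean.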